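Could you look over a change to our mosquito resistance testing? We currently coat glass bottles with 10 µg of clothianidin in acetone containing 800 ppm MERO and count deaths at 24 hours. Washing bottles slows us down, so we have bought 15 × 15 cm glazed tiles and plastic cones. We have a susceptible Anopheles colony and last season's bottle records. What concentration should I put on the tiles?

Mortality counts reflect what mosquitoes pick up from a surface. Insecticides in plain acetone transfer roughly by area, but those needing MERO can be 10–200 times weaker on tiles, making susceptible insects look resistant.

Settle MERO first, because it affects clothianidin far more on tiles. Start at 2000 ppm and confirm that MERO alone is tolerated. Then expose your colony to eight fivefold dilutions from 10 mg/ml, spreading 1.125 ml per tile (500 to about 0.006 mg/m²). Provisionally adopt twice the dose estimated to kill 99.9%. Evidence is limited, so keep bottles running alongside.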